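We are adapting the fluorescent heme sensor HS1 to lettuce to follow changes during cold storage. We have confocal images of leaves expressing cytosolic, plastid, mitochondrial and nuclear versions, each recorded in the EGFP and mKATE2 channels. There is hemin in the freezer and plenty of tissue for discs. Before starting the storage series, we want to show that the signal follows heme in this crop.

Each image records light from a mixture of empty and heme-bound sensors. Both emit red light, but binding dims the green. For sensor amount S, bound fraction f and quenching efficiency q, green intensity is aS(1 − qf) and red intensity is bS, where a and b are brightness constants. Division removes S:

R = (a/b)(1 − qf).

A control can therefore test the sensor only by changing f, which depends on labile heme inside the cell. The bath concentration appears nowhere in the equation. Soaking discs in hemin without surfactant can leave even the cytosolic R unchanged, probably because little enters. A working sensor then looks just like a broken one.

It follows that you should change the heme that the cells make themselves.

1. Increase f by feeding the precursor 5-aminolevulinic acid (ALA). Float discs on 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for about 24 hours in darkness.
2. Decrease f in other discs by blocking ALA synthesis with 0, 125, 250 and 500 µM gabaculine for 24 hours, going higher if necessary.
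3. Calculate R as summed EGFP over summed mKATE2 in each region, then divide by the mock value for that sensor and compartment. Use leaves of equal age, since younger ones carry more labile heme.
4. Look for values below 1 with ALA and above 1 with gabaculine in the cytosol, plastids and mitochondria. Nuclei scarcely move, so leave them out of the decision.
5. Plot untreated R against red intensity. If S has really cancelled, there should be no trend.

Opposite responses and an expression-independent baseline justify relative comparisons, although they give no concentrations. The supporting evidence is limited to tobacco and Arabidopsis, with hemin tried only in Nicotiana benthamiana, and other labs report mixed outcomes. Check lettuce by running hemin and its vehicle beside the ALA series.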